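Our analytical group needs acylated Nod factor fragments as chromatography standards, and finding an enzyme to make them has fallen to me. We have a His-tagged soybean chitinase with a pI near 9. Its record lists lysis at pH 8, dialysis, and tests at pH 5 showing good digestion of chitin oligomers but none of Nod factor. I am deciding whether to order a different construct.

This clone deserves another attempt first. Digesting oligomers does not prove that it had suitable conditions for cutting Nod factors. I will remake it cold at pH 7.5, add one volume of glycerol the moment it elutes, and neutralise to pH 7.0 with 500 mM sodium acetate, pH 4.0. It will go straight into a phosphate reaction at pH 7.0, with strong dilution replacing dialysis. Nobody knows which change matters most, so I will adopt them all. Support comes from a single enzyme, so I will check a small digest against an empty-vector control by mass spectrometry before committing more substrate.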